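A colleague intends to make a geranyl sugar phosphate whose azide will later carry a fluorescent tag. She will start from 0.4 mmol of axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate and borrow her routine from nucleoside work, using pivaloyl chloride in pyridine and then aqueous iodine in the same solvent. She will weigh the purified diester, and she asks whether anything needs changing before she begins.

The solvent needs changing. Her nucleosides carry phosphorus away from the anomeric carbon, whereas this sugar can lose its phosphorus group from that carbon and acquire pyridine instead. In its coupling with octanol, the resulting N-glycosyl pyridinium salt can be a major by-product, so she should not treat pyridine as inert with geraniol.

I recommend the hindered, much less nucleophilic 2,6-lutidine. It belongs in the oxidation as well as the coupling, since either might be the source of the salt. She should combine her sugar with 2.0 mmol of geraniol and 1.0 mmol of pivaloyl chloride in about 4 mL of dry lutidine. Coupling at room temperature, tracked by ³¹P NMR, will take a day or sometimes two. Oxidation then needs 0.6 mmol of iodine in 50:1 lutidine/water for an hour at 0 °C.

She should expect by-products bearing pivaloyl where the geranyl group belongs, and about 30–40% of isolated diester, which may or may not exceed what pyridine would give. With lutidine written into both steps, I would approve the plan.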